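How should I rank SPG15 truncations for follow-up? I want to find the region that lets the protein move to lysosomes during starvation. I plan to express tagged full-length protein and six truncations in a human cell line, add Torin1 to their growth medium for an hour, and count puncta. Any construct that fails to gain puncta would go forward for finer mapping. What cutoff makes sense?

Torin1 in growth medium is the detail that matters, because even full-length SPG15 would fail your test. In cultured human cells, that drug drives SPG15 off lysosomes, whereas starvation recruits it. No cutoff repairs that.

Give every construct fed, Torin1 (250 nM) and starved wells for 1 h at 37°C, starving in PBS with calcium and magnesium after three washes. Co-stain for mTOR and count puncta at one threshold. Keep the drug results separate, and follow up the truncations whose starved-minus-fed gain falls furthest below that of full-length protein.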